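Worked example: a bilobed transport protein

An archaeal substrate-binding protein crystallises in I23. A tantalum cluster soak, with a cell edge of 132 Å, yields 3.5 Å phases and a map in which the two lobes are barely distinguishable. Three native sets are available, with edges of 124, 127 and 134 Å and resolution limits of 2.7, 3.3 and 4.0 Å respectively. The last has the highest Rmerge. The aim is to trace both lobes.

Choose the 134 Å crystal as the first averaging partner. Being only 1.5% larger, it probably preserves the arrangement of the lobes. The tempting 124 Å form has contracted by 6% and may have bent the molecule, so superimposing it as one body could blur the map. Average within a rough mask, letting a near-identity operator refine. Afterwards, solve the 124 Å form by molecular replacement, using each lobe's averaged density as its own search model. Few structures underpin this sequence, so verify that helices have become clearer before searching.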